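When you swab joints through the skin of frozen and thawed piglets, it is natural to trust a Bunsen flame to give a clean sample. Yet in lame suckling piglets not given antibiotics, stored at −20 °C and thawed the day before necropsy, flaming for 2–4 seconds leaves about two thirds of joint swabs growing mixed flora. With 70% alcohol applied before the flame, mixed cultures are about half as common.

Disinfect the skin over the joint with 70% alcohol and flame for 2–4 seconds. Then incise with a sterile blade and swab the synovial membrane. The likely explanation, which isn't proven, is that alcohol removes skin contaminants that survive the flame, although more practised technique could account for some of the gain.

Even with both steps, expect nearly a third of cultures to be mixed. Freezing may help bacteria penetrate the skin, and they may multiply before necropsy and during thawing, but neither is established. Fetlock and toe joints may be the worst affected, though this is less certain.

Growth alone does not establish arthritis. More than half of the normal-looking joints in these piglets yield bacteria, often mixed. Staphylococcus hyicus turns up nearly as often in normal-looking joints as in arthritic ones, yet it is also a real cause of arthritis, and moderate or profuse pure growth goes with inflammation on histology. Judge it by the purity and amount of growth together with the lesions. Streptococcus dysgalactiae subsp. equisimilis is several times more frequent in arthritic joints. Sampling a normal-looking opposite joint before the affected one is a workable way to get a comparison, but don't treat it as a clean negative control. Most of these piglets have arthritis in several joints, and growth from a normal-looking one could be either contamination or early infection.

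The benefit of adding alcohol is known for thawed piglets up to four weeks old. It is also the place to start with fresh carcasses or older pigs, but don't assume the same gain there. How it compares with alcohol alone, skinning or hot-spatula searing isn't established.

Track your share of mixed cultures, and if it stays high, swab the prepared skin just before cutting to see whether organisms are surviving on the surface. If the skin is clean, the first thing to try is aspirating joint fluid under sedation or immediately after euthanasia, though its benefit is unproven. Whenever you swab a joint through the skin of a thawed piglet, use 70% alcohol before the flame.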